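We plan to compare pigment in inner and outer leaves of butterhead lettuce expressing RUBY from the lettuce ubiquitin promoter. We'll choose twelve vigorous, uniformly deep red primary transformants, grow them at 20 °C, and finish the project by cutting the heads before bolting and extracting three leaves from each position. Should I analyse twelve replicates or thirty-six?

Silencing is the usual worry with lettuce transgenes, but your native promoter gives stable expression.

Picking plants because they look strong can mislead when you later need something that their looks don't test. Pseudomonas colonies, for example, can clear milk agar while lacking a second enzyme needed to live on the protein. Plants like yours can likewise thrive, make yellow pollen and then set only 0–50 selfed seeds, apparently through male sterility.

However, that matters only if you need offspring, and your project ends before flowering. Your plants may well be sterile without changing which leaves hold more pigment. Grow them as planned, average the three leaves at each position, and run a paired analysis with the twelve plants as replicates.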